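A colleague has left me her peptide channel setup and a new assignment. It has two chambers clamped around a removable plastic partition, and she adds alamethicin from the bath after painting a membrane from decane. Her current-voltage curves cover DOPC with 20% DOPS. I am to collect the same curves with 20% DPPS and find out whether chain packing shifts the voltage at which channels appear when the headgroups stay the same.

The obstacle comes before any peptide goes in: decane will not carry enough dissolved DPPS. An unchanged curve could simply mean that little reached the membrane. Using DOPS again would leave me no packing difference to study.

I will therefore suspend the 80:20 mixture in pure water at 30 mM, place 5 µL over the hole, and vacuum-dry the partition flat for 60 minutes. For SNARE work I would mix in protein liposomes beforehand, but my peptide can enter from the bath. After clamping the partition in, I will fill one chamber, push buffer through the dried plug, and fill the other. A brush dipped in lipid-free decane should then let the hydrated lipid seal the opening. I will check capacitance, wash away loose material, and confirm a quiet baseline before adding alamethicin.

This application is unvalidated, so I will first make DOPS membranes the same way and look for normal channel activity. They will be my controls. I will report 20% DPPS as the starting mixture, since a seal cannot establish the final content.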